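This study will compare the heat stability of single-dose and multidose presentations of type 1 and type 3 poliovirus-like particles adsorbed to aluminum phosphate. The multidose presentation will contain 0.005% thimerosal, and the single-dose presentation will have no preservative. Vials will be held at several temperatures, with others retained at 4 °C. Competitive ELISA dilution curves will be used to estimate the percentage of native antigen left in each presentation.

Curve parameters will not be shared across presentations by default. Thimerosal at this level reduces the upper plateau and alters the slope even in unheated material, so a single preservative-free standard risks inflating multidose results.

A preliminary plate will carry dilutions of antigen-free placebo and of unstressed material at full and half antigen content, all with and without thimerosal. Plateaus, slopes and recovery against both reference types will be compared. Reduced placebo signal will be classed as interference, while changes limited to antigen-containing wells will prompt an investigation of the samples.

Under interference, each presentation will provisionally be read against its own 4 °C vials in the same run. Each reference will be fitted to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where OD is optical density and x is nominal concentration. Only EC50 will vary for its samples, and percent remaining will be 100 × reference EC50/sample EC50. This excludes damage already in the references, which will be compared only after interference is eliminated.

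The analysis will be accepted at 80–120% recovery and a relative standard deviation of 20% or less. Otherwise, removal or equalization of thimerosal will be evaluated next.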